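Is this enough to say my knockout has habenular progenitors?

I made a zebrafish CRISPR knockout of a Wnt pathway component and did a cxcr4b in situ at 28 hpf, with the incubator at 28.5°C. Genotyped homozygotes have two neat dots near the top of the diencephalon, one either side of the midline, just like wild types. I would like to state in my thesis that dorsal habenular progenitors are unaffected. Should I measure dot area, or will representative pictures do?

Neither will establish it, because those dots are probably pineal. The pineal sits between the habenulae, and its projection neurons express cxcr4b in two lateral clusters. At 28 hpf even wild types have only a few positive habenular cells on the left, and often none. Your knockout could lack the progenitors completely and still give this picture.

Here is what I would do.

1. Redo cxcr4b at about 36 hpf, once habenular expression is well established. This is the most important change. Match embryos by stage if the knockout lags, and make sure essentially all siblings are positive before calling anything absent.

2. Use a fluorescent in situ together with anti-HuC/D and DAPI, and take dorsal confocal sections. Draw around the pineal, then record the left and right habenulae individually. Go by position and shape, since both organs contain HuC/D-positive neurons.

3. Stain a second batch for brn3a at 48 hpf to detect post-mitotic habenular neurons. Take care not to count the tectum next door.

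4. If the signal is reduced, use DAPI to see whether the territory has shrunk or its cells are simply dimmer. Look at pax6a, neurog1 and neurod4 inside that territory too. These upstream genes are so widely expressed that a local gap is easy to overlook.

5. Check retinal cxcr4b, tectal brn3a and pineal HuC/D. If they remain while the habenulae are blank, a failed stain or a general neurogenesis defect is unlikely. Bear in mind that some mutations affect the pineal as well.

Missing cxcr4b and brn3a together favour an early progenitor problem, though separating failed specification from delay or death takes more stages and assays. Normal cxcr4b with low brn3a suggests a later problem. None of this tests the ventral habenula, which has its own progenitors.

The timings rest on limited data, so check them in your own wild types. For now, write that epithalamic staining persists, is likely pineal, and leaves progenitor formation unresolved.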